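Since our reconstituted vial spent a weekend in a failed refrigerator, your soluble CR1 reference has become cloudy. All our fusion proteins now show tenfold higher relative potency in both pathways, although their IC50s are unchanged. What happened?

Your reference has most likely aggregated during the warm weekend and lost about 90% of its activity. Relative potency is the reference IC50 divided by the sample IC50, so a weaker reference inflates every result. The unchanged IC50s indicate that your fusions and assays are fine.

To confirm, run a fresh vial beside the cloudy one, whose IC50 should be about tenfold higher. If they match, check the reference concentration and dilutions used in your calculations.

Retire the cloudy vial, since spinning or filtering won't restore it, and repeat the affected comparisons. Meanwhile, report absolute IC50s or use a well characterized fusion as an interim reference. Store the replacement in single-use aliquots at −80 °C if its datasheet allows, and check any other reagents from that refrigerator.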